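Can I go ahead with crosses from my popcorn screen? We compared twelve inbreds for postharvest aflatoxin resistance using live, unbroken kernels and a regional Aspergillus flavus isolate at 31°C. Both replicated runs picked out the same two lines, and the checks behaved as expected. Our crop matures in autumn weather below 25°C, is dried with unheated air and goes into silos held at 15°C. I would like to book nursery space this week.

Your grain stays cool from maturity to the silo, and that settles the main concern with this assay. A line that resists at 31°C can lose its whole advantage around 35°C, because heat can undermine the kernel without stopping the fungus from making aflatoxin. Breeders facing hot harvests or stores therefore have to rescreen their finalists at a higher temperature. Your popcorn never even reaches the temperature you tested, so an extra hot assay would add little. Book the space, cross your two lines and evaluate the progeny in the field as normal.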